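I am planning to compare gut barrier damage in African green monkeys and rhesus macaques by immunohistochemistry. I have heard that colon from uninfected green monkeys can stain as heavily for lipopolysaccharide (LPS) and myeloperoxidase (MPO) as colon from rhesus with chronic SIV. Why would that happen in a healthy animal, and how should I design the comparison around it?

The overlap is real, but its cause is unsettled. It occurs between some infected rhesus and at least one captive population of adult male green monkeys. Those monkeys have largely continuous epithelium and almost no microbial staining in axillary nodes, whereas infected rhesus can have extensive breaks and heavily stained nodes.

Most of the LPS sits beneath the epithelium, in the lamina propria. Probably it is held within an otherwise sound wall, which would explain the nodes. It could also be leaking steadily and being removed by the mesenteric nodes and liver. Under either explanation, these two stains cannot rank the species, and a rhesus cutoff risks calling healthy animals sick.

I would assess structure and spread as follows, recognising that this does not measure permeability.

First, give each species its own uninfected reference, from the population and gut segment you will study, since the overlap has not been established elsewhere. For each animal, average LPS and MPO percent positive area across 9–12 random lamina propria fields at 200×, and look for departures from that reference.

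Second, stain for claudin-3. Across 3–4 stitched composites at 100×, find what percentage of the total epithelial length is unstained.

Third, examine both colon and an axillary node for LPS-core and E. coli. E. coli staining is scant in green monkeys and abundant in chronically infected rhesus, a difference best supported in nodes. Do not accept a clean node as sufficient, because not all infected rhesus have high node LPS.

Should you need one threshold, first run uninfected colon from both species beside known damaged colon, using one batch, negative controls, identical imaging and blinded scoring. Sharing may work if both baselines are similarly low and well under the damaged tissue.

For your study, start with separate baselines and call damage on the combined weight of change, breaks and spread, without requiring all three.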